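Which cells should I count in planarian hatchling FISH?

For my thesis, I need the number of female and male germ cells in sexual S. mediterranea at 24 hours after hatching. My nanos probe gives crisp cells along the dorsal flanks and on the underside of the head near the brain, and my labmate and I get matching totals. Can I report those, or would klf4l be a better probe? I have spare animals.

Most nanos-positive cells beside the brain at that age, around 60%, don't express piwi-1 and probably aren't germline. You and your labmate would both overestimate the female number about 2.5-fold, although your dorsal male totals should be fine. Probe the spare animals for nanos plus piwi-1, with DAPI, and report cells having both around the same nucleus in one confocal plane. Choosing klf4l would miss almost half the female germ cells. The percentages aren't widely confirmed, so work out your own, first making sure that neighboring neoblasts show strong piwi-1.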